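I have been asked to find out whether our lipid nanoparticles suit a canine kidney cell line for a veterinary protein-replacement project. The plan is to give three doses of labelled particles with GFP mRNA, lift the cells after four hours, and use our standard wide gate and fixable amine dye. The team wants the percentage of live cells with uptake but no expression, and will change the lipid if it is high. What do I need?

I need to know that those "live" cells are intact. With HeLa and MC3 particles, a damaged population appears at low forward scatter, full of particles but practically without GFP. eFluor 450 overlooks about half of it, whereas propidium iodide (PI) plus Annexin V catches it all. I can't assume dog cells do the same, but if they do, I would be reporting injury as failed delivery.

So I'll split treated and untreated harvests at each dose. One half gets our dye. The other stays unfixed in 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V, for 15–30 minutes in the dark at room temperature. Then I'll add 400 µL of buffer and run it unwashed. I'll also back-gate the particle-positive, GFP-negative cells onto scatter.

If I see one population and the stains agree, our template stays. If not, I'll start with stain-negative cells in the main population as my live set, and give the team the damaged fraction separately before anyone changes the lipid.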